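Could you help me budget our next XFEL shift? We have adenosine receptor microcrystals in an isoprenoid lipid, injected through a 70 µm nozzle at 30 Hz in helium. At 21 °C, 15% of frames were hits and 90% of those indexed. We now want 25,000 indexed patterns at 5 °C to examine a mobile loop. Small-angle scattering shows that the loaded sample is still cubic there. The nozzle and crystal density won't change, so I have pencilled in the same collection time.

You may need considerably less time, because the nozzle alone does not set the beam path. Cold cubic phase can be stiffer, extruding wider and piling into lumps where a warm stream would break off. Hits can roughly double. More will contain several crystals and fail to index, but total indexed frames should still rise.

1. Film the interaction point at both temperatures with X-rays on, since offline tests understate the widening. Average dozens of diameters and calculate r, cold divided by warm.
2. Convert your warm hit fraction H to crystals per shot: λ = −ln(1 − H) = 0.163.
3. Predict cold hits as 1 − exp(−rλ). If r were 2, that would be about 28%.
4. Estimate the single-crystal share of hits as −(1 − H)ln(1 − H)/H, about 85% at that rate. Indexing far below this suggests false hits or damage.
5. Divide 25,000 by indexed frames per collected frame to get your shot budget. If overlaps dominate, try multi-lattice indexing before diluting.

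The prediction is rough and the evidence thin, so run a short cold pilot before giving up any time.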